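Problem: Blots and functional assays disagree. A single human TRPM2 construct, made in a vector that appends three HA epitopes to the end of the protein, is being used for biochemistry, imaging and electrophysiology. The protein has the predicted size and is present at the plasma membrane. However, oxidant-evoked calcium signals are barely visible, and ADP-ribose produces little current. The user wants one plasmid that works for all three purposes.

**Likely cause:** The C-terminal triple HA impairs the channel, probably by disturbing its NUDT9H gating domain. H2O2 responses are almost lost, and currents stay low even at high ADP-ribose. Stronger stimulation is therefore a poor remedy, and a surface band establishes only that the protein arrived.

**Fix:** End the protein after one HA copy, which brings back most function. Either mutate the codon following the first repeat to a stop, or reclone using a reverse primer that encodes one HA and a stop ahead of the cloning site. Confirm the reading frame and check that all remaining repeats are beyond the stop. A single FLAG is reportedly tolerated too, whereas rescue with a linker is untested.

**Verification:** Support for the rescue comes from imaging and limited recordings, so test your new construct against untagged channel and mock cells. Compare Fura-2 responses to H2O2 and current density, meaning peak current over capacitance, at 0.2 and 0.6 mM ADP-ribose with equal pipette calcium. Repeat the surface blot, optimizing detection if necessary without restoring the repeats.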